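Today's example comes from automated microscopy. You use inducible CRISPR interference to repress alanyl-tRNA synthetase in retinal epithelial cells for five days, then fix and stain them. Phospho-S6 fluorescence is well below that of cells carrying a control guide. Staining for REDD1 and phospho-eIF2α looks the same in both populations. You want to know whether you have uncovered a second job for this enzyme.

Ask what the microscope is counting. An antibody reports how much of something is present, whether in a cell or on a membrane. Think of a bath: the water level holds if you narrow the tap and the drain together. Over five days, REDD1 production and removal might do just that. And translation can slow without any help from eIF2α. Cells can look normal by both markers while making protein at a third of the usual rate. We know too little to say how often, so you measure.

On day five, give parallel wells radioactive methionine and cysteine for two hours in complete medium. Count acid-precipitable label per cell. Subtract the background from wells pretreated for half an hour with 100 µM cycloheximide, then divide by the similarly corrected control-guide value. Do this for every synthetase you repress.

Is synthesis down? Then bracket that reduction with cycloheximide over the same five days, replacing medium and drug daily, and confirm with lactimidomycin. Image total S6 as well and compare the ratios. If the drugs copy your phenotype, the enzyme's ordinary job could explain it. If they don't, a second job is possible, but so is selective loss of a regulator.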